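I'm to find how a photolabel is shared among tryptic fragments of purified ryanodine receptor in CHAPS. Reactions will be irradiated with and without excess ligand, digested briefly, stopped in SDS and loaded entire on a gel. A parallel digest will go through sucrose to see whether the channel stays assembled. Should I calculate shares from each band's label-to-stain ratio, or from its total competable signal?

Nonspecific labeling is the obvious worry, but the excess-ligand reaction lets me subtract it. Cut protein, detergent and a gradient give me more pause, since a separation can remove the very part that carries a signal. Cultured intestine can look unresponsive because its responding villi drop off and are discarded with the medium. Similarly, nicked receptor can sediment normally while a heavily labeled fragment stays high among contaminants, so a peak-based map needs a full gradient survey and an unfractionated comparison.

That error requires a separation between digestion and loading, though. My measured reactions go onto the gel whole, and the gradient supplies none of my numbers. Loose and attached fragments reach the lane alike.

I'll proceed as planned, using total competable signal, since label-to-stain ratios measure labeling per unit protein. For each band I'll subtract the matched competitor signal, then divide by the sum of those differences down the lane.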